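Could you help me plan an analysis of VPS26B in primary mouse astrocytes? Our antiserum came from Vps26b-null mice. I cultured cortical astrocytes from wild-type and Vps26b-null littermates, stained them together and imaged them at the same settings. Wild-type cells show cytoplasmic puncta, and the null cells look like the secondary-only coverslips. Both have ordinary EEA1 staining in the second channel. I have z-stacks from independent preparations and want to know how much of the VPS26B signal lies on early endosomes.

Puncta like these appear wherever antibodies bind, so they can combine signal from the target and its relatives. Even serum from a knockout host can recognize a retained paralog, here VPS26A, and this misleads most when the cells have little target. Your matched null astrocytes lose the staining, however, which shows that it depends on VPS26B under these conditions. Go ahead with ordinary colocalization analysis.

1. Confirm channel registration, check bleed-through with single-label samples and exclude saturated images.

2. Outline each cell, subtract background and build a three-dimensional EEA1 mask, using one thresholding rule throughout.

3. Divide the above-threshold VPS26B intensity inside that mask by the above-threshold VPS26B intensity in the whole cell. This is the Manders fraction you want.

4. Estimate chance overlap by shifting one channel within the cytoplasm and recalculating.

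5. Average the cells within each preparation, and treat preparations as your replicates.

Show the null image beside the wild type, and report the result as the fraction of VPS26B signal associated with EEA1-positive endosomes.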